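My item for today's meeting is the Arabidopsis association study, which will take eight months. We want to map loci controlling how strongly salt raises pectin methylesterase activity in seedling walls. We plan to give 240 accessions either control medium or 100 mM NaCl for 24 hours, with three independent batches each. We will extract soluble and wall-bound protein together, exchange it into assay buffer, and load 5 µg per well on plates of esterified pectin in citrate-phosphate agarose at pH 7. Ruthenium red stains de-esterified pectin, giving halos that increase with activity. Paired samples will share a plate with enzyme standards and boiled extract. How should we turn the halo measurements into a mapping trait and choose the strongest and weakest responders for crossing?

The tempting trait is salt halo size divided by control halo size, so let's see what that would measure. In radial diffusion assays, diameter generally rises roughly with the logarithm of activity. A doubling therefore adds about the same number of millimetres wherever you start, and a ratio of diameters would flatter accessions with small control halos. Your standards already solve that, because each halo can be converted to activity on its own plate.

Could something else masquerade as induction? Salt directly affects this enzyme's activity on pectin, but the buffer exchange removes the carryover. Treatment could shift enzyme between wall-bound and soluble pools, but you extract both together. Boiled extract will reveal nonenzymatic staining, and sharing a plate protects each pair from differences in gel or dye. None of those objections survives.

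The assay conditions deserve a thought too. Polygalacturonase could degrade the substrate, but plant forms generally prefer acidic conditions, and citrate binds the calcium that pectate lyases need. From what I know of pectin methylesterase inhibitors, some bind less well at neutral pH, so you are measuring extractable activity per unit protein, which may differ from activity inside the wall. Could that difference contain the very response you want? Salt acts directly on this enzyme, so a treated seedling could de-esterify its walls faster with exactly the same amount of protein. Once both extracts are in one buffer and on one plate, their ionic surroundings are identical. The step that removes carryover therefore also removes any reversible stimulation.

The planned comparison works only if salt leaves a change that survives extraction, and you have no stated evidence of one. There is a serious risk that paired halos will look alike, with the apparent extremes reflecting measurement error. I would not map those ratios or cross on them.

Ask the meeting for a short redesign using a handful of accessions. Prepare three independent extracts of each, using KCl in place of NaCl, and assay every extract on ordinary gel and on gels with added NaCl up to 100 mM. Use several doses, because the phosphate buffer may already supply considerable sodium. Alongside this, measure pectin methylesterification in seedlings after 24 hours with or without salt.

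If stimulation in the gel predicts the loss of wall methyl esters, map that within-extract response, and otherwise map the wall change itself. The strongest and weakest responders should come from batch-adjusted estimates of that trait.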